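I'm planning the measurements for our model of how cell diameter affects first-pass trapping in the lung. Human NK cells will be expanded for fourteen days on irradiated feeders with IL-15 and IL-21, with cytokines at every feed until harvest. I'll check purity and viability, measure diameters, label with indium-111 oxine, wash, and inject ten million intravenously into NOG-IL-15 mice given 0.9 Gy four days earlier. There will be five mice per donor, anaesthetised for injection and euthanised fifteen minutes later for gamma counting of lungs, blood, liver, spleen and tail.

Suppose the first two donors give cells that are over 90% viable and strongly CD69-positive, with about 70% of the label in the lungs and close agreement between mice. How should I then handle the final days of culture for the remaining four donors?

Finding 70% of the label in the lungs at fifteen minutes is about what I would expect from healthy expanded NK cells. They are likely to be 10 to 12 µm across and must squeeze through capillaries of roughly 5 µm. Strong CD69 is also expected with continuous stimulation, so neither result suggests a culture fault.

Dead cells, at under a tenth of the harvest, could hardly account for that much signal. Free indium would mostly bind transferrin and appear in blood, and your tail counts will expose poor injections. Fifteen minutes is too short for the host's IL-15 to change cell size or number, and any effect of the light irradiation is shared by all the mice.

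The dose could contribute. Ten million cells of that size occupy 5 to 9 µL, against a pulmonary capillary volume of some tens of microlitres, so some may lodge behind others. Your results will therefore describe trapping at this dose, which is a reason to hold it steady.

The tempting change is to withdraw cytokines for the last few days, giving smaller cells and probably less trapping. But resting can also alter stiffness, adhesion and survival, so you could not assign the difference to diameter. Doing it only for the last four donors would also tie the culture change to donor identity and experiment date. And since trapping is what you want to measure, lowering it is no benefit in itself.

The real limitation is that identically grown donors may differ in mean diameter by only a micrometre or so, while cells within one harvest span several. Close agreement between mice makes each donor's value precise, but six similar values may still say little about the slope. That spread within a harvest offers a cleaner size comparison than resting would.

I am fairly confident that you should culture the remaining four exactly like the first two, with cytokines at every feed and harvest on day fourteen. If their diameters prove too similar to constrain the model, follow up with small and large fractions from a single harvest.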